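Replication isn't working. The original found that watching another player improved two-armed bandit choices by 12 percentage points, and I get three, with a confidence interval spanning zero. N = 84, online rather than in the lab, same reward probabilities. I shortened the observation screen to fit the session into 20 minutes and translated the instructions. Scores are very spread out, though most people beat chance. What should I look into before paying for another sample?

My first suspect is the shortened observation screen, since people need time to connect the other player's choice with its outcome. First, though, check whether your interval includes 12. If it does, you may just have an imprecise estimate, and original effects are often overestimates.

Use your existing data to see whether first choices after observation follow the demonstrated evidence. If they barely do, even among good learners, restore the original timing and save minutes elsewhere. If they do and the advantage fades, people may be catching up through their own experience, so compare your trial counts and analysis window with the original's.

Next comes online inattention. Above-chance scores show that people played, but they could still have skipped the watching. Look for tab switching, very fast responses and a cluster near chance, treating any new exclusions as exploratory. Requiring a click on the demonstrator's choice helps.

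Then have the instructions independently back-translated, particularly the part saying that both players face the same reward probabilities, and add a comprehension question about it.

Try the repaired version on five to ten people, asking what they saw and how they used it. Then preregister a sample powered for about six points using your observed variance, ideally randomising original versus short timing. A tight interval near zero under the original procedure would be an informative failure to replicate.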